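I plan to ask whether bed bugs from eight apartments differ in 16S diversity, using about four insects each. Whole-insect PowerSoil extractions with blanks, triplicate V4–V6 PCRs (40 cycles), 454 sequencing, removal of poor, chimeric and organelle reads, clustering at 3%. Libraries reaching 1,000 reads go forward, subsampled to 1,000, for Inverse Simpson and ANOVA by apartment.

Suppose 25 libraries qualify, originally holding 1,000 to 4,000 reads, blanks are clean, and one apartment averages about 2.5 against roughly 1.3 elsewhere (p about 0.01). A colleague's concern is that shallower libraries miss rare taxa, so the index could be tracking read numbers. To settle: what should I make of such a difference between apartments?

Let's follow a bacterium from the bug to the index. It is most likely Wolbachia or the gammaproteobacterial symbiont, since these two usually dominate bed bugs. During the minutes or hours in a collection tube, it remains sheltered in living host tissue, and little changes. Freezing or ethanol stops growth, and bead beating then releases its DNA. We could be misled if one apartment's bugs died and sat warm for days, letting gut or surface bacteria multiply, which blanks wouldn't reveal. But those bacteria would have to rival an abundant symbiont population, and nothing here suggests such uneven handling.

Once amplified, our bacterium's gene enters a lottery for reads, which is where your colleague's concern arises. A rare taxon can certainly be missed. However, we give every library exactly 1,000 draws, and a random 1,000 taken from 4,000 behaves essentially like 1,000 sequenced directly. Inverse Simpson is also one divided by the sum of squared proportions, so a taxon at 0.1% contributes only a millionth to that sum. To move from 1.3 to 2.5, we need the sum to fall from about 0.77 to 0.40. Missed rare taxa come nowhere near doing that.

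What does our bacterium's community look like at those values? At 1.3, the leading taxon holds roughly 87% of reads. At 2.5, it can hold no more than about 63%, and at least three taxa must contribute. We can easily resolve that shift with 1,000 reads.

We should therefore read this as a real difference in 16S diversity among the sampled bugs, with that apartment's communities more even and less dominated by one taxon. Read depth doesn't explain it. The taxon table will show us which abundant members shifted, although the comparison won't tell us whether the cause is the apartment itself or its bugs' ancestry or feeding history.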